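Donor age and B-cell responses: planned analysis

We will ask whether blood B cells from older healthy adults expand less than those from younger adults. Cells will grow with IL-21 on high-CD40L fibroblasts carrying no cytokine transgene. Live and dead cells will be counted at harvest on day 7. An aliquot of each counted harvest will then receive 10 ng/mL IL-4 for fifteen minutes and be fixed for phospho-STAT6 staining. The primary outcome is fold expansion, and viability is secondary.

The counts will be analysed as recorded. IL-4 depresses yield and viability when human blood B cells grow in it on CD40L feeders with IL-21, particularly on a high-CD40L clone. In this design, cells meet IL-4 only after counting, so it cannot influence either outcome.

Fold expansion will be calculated as live B cells harvested divided by B cells seeded. Replicate wells will be averaged to give one value per donor. We will compare log fold expansion between age groups with Welch's t-test, and report the ratio of geometric means and the difference in viability, each with its 95% confidence interval.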